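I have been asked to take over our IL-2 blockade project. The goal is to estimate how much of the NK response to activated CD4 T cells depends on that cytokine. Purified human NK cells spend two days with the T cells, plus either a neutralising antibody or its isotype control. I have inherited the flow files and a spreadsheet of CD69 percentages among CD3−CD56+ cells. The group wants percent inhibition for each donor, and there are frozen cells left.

Before calculating inhibition, I need to know who is in the denominator. Activated T cells can pass CD3 to NK cells during contact, and the NK cells can also turn faintly CD4-positive. The spreadsheet therefore probably omits some of the most stimulated cells. If blockade changes how much contact occurs, the two arms could lose different shares, distorting the apparent inhibition.

Regating on CD56 alone would give me only a hint, since some T cells express it. I need to thaw cells and mark the NK cells before mixing.

After checking purity, I will give them 5 µM CFSE for 10–15 minutes at room temperature, quench and wash. That batch will supply every arm, including NK-only wells. Unlabelled T cells will help set the boundary, and unlabelled NK cells will reveal dye effects. Following an EDTA harvest, I will score CD69 among live CFSE-positive singlets, confirming CD56 without excluding CD3 or dim CD4.

The effect on activation readouts is still an inference, so I will calculate inhibition with both gates and report the excluded fraction by donor and arm.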